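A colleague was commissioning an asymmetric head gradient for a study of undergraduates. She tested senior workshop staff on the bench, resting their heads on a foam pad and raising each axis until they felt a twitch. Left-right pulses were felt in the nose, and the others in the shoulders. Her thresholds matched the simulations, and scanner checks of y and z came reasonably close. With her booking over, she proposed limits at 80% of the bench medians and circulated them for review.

Bench data like these come from heads whose position nobody has imaged. Shoulders prevent deeper insertion, so errors probably run footward, which can raise the face-stimulating x threshold by roughly 20 mT/m per centimeter. Older volunteers raise it further. Both effects are weaker on y and z, so those checks cannot vouch for x, and neither can simulations. Its scanner threshold could be over a third lower, which would overrun her margin.

Before approval, she should measure x in the scanner on 20–30 people of undergraduate age. She should use the real RF coil at the deepest working insertion and read the glabella's offset from isocenter on localizers. At several rise times, she should increase amplitude to first sensation and refine in small steps.

Next, she should fit felt versus unfelt outcomes by logistic regression on amplitude, rise time, age, and offset, retaining people who felt nothing. Limits belong below the median for her students at full insertion, since half feel stimulation there.

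These magnitudes rest on one coil. Repeats at 2 and 4 cm footward will reveal her own slope.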